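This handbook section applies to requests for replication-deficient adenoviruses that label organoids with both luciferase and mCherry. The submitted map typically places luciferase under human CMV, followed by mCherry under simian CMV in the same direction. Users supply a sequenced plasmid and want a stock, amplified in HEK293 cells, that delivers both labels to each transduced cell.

1. Change simian CMV to EF1α and use different polyadenylation signals. Even at about 61% identity, the CMV promoters can recombine, almost erasing luciferase within three passages.

2. Digest DNA from the final purified virus alongside its plasmid, releasing the luciferase fragment. Titre and red fluorescence cannot show integrity, because deleted virus keeps both.

3. Rebuild if that fragment is substantially weakened relative to backbone bands, since the stock will underdeliver luciferase.

4. Check every new construct this way, because evidence is sparse and no safe identity threshold is known.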